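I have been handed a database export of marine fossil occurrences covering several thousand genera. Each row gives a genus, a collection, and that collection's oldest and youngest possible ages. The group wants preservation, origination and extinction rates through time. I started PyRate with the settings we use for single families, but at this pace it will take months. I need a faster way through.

Gibbs sampling of origination and extinction times will give me the speed, but I must delete our habitual -mG. With Gamma preservation heterogeneity, Gibbs chains can mix so poorly that each looks settled at a different preservation rate. Without it, I can expect nearly the same answers as Metropolis-Hastings.

I'll include occurrences beyond both ends of our interval and make ten replicates, drawing one age per collection. After choosing the preservation model with -PPmodeltest, I'll put any shifts at stage boundaries and set -pP 1.5 0. Each run gets 10 million iterations with 10% burn-in, extended until every effective sample size exceeds 200.

Those diagnostics only describe where a chain has been, so I must overlay the replicates' preservation rates before pooling. Large gaps would call for independent chains on identical ages. I'll also compare both samplers on a subset.

Because Gibbs sampling blurs diversification rates, I'll export mean times with -ginput, start LiteRate at 200 million iterations, and pool converged runs after burn-in. My report must say that preservation differences among lineages were ignored.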